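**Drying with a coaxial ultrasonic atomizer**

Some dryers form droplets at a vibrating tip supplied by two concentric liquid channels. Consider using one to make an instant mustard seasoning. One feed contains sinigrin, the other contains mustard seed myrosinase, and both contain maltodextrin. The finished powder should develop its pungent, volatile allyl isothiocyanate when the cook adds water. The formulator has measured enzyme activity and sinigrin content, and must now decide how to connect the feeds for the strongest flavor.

Begin with sinigrin in the inner channel and myrosinase in the outer. Burying the enzyme seems protective, but gentle drying in maltodextrin may harm it very little. Reaction in flight is the larger concern, because flavor formed then can leave with the exhaust.

However a layered droplet is made, its surface solidifies before its center. The Péclet number, Pe = κ/(8D), suggests where solutes end up. Here κ is the rate at which the squared droplet diameter shrinks, and D is the solute's diffusion coefficient. A large enzyme has a high Pe and accumulates at the surface. A small substrate has a low Pe and spreads inward. Feeding enzyme outside therefore favors separation, while feeding it inside lets substrate reach enzyme that is still wet and working. With garlic's alliinase, that choice sacrifices a fifth or more of the product.

The mechanism is inferred, and its extension to other atomizers and enzymes needs checking. Prepare both arrangements at equal flows, rehydrate them for an hour in sealed vials, and compare their yields with a matching blend of separately dried ingredients.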